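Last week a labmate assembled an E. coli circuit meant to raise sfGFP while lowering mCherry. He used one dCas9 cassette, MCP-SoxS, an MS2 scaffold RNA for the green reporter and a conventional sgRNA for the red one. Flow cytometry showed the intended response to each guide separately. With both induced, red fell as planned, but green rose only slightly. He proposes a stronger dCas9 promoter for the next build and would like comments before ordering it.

Give the mCherry guide the very scaffold that the sfGFP guide uses, such as b2 with one 3′ MS2 hairpin. Placed downstream of the promoter, it will still repress even though it brings SoxS along.

His single-guide tests could not reveal competition. The activator's approximate share of dCas9 is Ka·A/(1 + Ka·A + Kr·R), where A and R are the free activating and repressing guide concentrations and Ka and Kr are their affinities. Plain sgRNA appears to have much the larger affinity, so a little displaces the activator. More dCas9 would probably give only partial relief and risks toxicity.

The rebuild should retain moderate guide levels, low leak and sufficient MCP-SoxS for both RNAs. The affinities have not been measured, and some labs run mixed scaffolds successfully, so he should verify the fix. He needs both colours measured uninduced, singly induced and doubly induced, then the same series with a nontargeting repressor. Any loss of green on inducing that control means he should reduce repressor expression, checking that mCherry still falls enough.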